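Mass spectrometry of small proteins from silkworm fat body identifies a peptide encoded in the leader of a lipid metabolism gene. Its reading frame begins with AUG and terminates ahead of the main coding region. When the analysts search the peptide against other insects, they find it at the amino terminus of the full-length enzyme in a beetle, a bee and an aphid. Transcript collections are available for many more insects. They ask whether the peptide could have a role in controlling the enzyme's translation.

Detection shows that the sequence is translated, but the three protein matches do not settle its role. A gene can make both a transcript with a regulatory upstream ORF and a splice variant that joins it to the enzyme. In plants, such variants can account for about a quarter of a genuine regulator's homologous transcripts, scattered over distant lineages.

Move the comparison to transcripts, where both arrangements are visible. Collect at least ten that match the peptide and encode the enzyme in their largest ORF. Score each as fused if the peptide match lies within that ORF in any frame, and otherwise as separate. Compute fused / (fused + separate).

The essential step is to score established insect regulatory upstream ORFs in the same collections and choose a cutoff that keeps them. The plant cutoff of 0.3 cannot be assumed to transfer. If few insect controls exist, report the threshold as provisional.

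A candidate just under the calibrated cutoff remains unresolved and warrants a reporter comparison of native and frameshifted leaders. It might even serve both roles in different isoforms.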